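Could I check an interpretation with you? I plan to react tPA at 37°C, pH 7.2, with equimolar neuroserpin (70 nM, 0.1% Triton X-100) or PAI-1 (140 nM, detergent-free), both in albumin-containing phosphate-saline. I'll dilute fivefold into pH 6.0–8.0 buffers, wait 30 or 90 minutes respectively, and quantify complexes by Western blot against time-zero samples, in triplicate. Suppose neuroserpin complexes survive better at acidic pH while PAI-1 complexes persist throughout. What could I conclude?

The first thing I notice is that only the neuroserpin reaction contains Triton, and nonionic detergents can affect serpin conformation and activity. Could that produce your pattern? After fivefold dilution it is at 0.02%, around its critical micelle concentration, so I wouldn't call it absent. But it is the same in every neuroserpin tube, it has no charge to titrate between pH 6 and 8, and each sample is compared with its own time zero. The pH trend therefore comes from a comparison in which detergent is held constant.

For Triton to explain the contrast between serpins, it would have to destabilise an otherwise durable neuroserpin complex, and do so mainly at higher pH. That is an unlikely explanation, since neuroserpin–tPA complexes are short-lived anyway, whereas PAI-1–tPA complexes last many hours. The unequal waits also strengthen the contrast, because PAI-1 gets three times as long to break down. Its twofold higher concentration shouldn't matter to the decay of an already formed covalent complex, which is a first-order process.

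So I would take the result at face value. Under these conditions, persistence of the neuroserpin–tPA complex depends on pH and is greater in mild acid, while the PAI-1–tPA complex shows no detectable loss over 90 minutes across the same range. The natural interpretation is that acid slows deacylation, the hydrolysis step that releases tPA and cleaved neuroserpin. That fits a trapped protease retaining some catalytic function, with its active-site histidine becoming less effective as it is protonated, although the blot doesn't identify the residue responsible. PAI-1 holds tPA so effectively that any pH dependence would be invisible in your window.

Report the fraction of complex remaining at each pH, with the triplicate spread and incubation time. You can reasonably propose that neuroserpin inhibits tPA for longer in acidic surroundings.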